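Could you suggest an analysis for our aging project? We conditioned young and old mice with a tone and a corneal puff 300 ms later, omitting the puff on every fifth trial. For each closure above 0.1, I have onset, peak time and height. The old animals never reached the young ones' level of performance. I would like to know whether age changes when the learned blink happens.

Compare the ages at equal blink height. Your 0.1 criterion also accepts little twitches unrelated to the tone, and animals that learn poorly have fewer true responses to outnumber them. A plain comparison can therefore show altered onsets and peaks even if learned timing is intact.

Start with puff-free trials that have quiet baselines, and graph height against each latency for both ages. Twitches should form a low band across the window. Running your detector on stimulus-free stretches will show how often they qualify.

Make this your main analysis, separately for onset and peak:

`latency ~ age + height + factor(session) + (1|mouse) + (1|mouse:session)`

Enter each trial's height without centering within animal or age, and use a spline if the graph curves. If the ages barely share any heights, the adjustment is unreliable.

Next, raise the cutoff above the low band, with age labels hidden. An effect that disappears may reflect weaker learning. Also report the model without height, since aging could truly alter size and timing together. Give frequency, height and adjusted timing separately, with confidence intervals.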